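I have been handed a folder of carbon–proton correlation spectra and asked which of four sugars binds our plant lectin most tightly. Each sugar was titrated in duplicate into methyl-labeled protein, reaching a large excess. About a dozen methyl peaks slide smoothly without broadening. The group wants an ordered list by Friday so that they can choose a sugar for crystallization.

I could follow one convenient peak, but another might give a dissociation constant (Kd) different enough to reverse my list. Averaging would give barely moving peaks, which often produce extreme values, an equal vote.

So my individual fits will be diagnostic. For each methyl proton shift I will use δ = δ₀ + Δδmax·L/(Kd + L), where L is sugar concentration. A straight line fixes only Δδmax/Kd, so a sugar giving nothing else stays unranked.

If the peaks agree, or only small or nearly linear shifts dissent, I will fit one shared Kd per sugar, letting each peak keep its own δ₀ and Δδmax. I will rank those values and show the individual estimates alongside. If large, saturating shifts conflict, I need to check pH and referencing, then report any remaining conflict as separate apparent constants.

How firm is the order? I will bootstrap for intervals, then rerank with each peak omitted. Any order that flips gets labeled probe-dependent, with the peak named. Before we commit much protein, I want another technique to confirm the winner.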